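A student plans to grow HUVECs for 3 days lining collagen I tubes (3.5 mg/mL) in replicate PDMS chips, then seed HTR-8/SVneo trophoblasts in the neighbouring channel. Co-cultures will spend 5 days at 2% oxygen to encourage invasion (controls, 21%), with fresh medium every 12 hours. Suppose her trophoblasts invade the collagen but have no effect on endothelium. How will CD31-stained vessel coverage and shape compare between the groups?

Coverage and shape should be about the same in both groups, with continuous CD31-positive linings and open tubes of similar diameter.

Could five days at 2% oxygen damage the endothelium by itself and mimic a trophoblast effect? That would need the cells to approach anoxia or run out of glucose. HUVECs make most of their ATP by glycolysis, and 2% is close to the oxygen level of the early placenta. Gas-permeable PDMS limits further oxygen depletion, while feeding every 12 hours restores glucose and removes lactate. The linings also have three days to form beforehand, and the collagen sets their geometry. Even if trophoblasts invade further at 2%, the vessels should stay intact.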